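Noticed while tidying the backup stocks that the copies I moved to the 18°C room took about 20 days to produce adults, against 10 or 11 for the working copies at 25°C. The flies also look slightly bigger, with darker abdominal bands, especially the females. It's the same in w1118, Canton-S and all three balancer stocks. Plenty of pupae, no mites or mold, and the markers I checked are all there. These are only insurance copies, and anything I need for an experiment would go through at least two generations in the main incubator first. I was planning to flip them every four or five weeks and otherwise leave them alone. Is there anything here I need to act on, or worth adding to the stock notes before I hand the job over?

Nothing here needs fixing. Development takes about twice as long at 18°C, so 20 days is right on schedule. Cooler rearing also gives larger flies with darker abdominal bands, most visibly in females. These are ordinary responses to temperature, which is why all five stocks show them, and your two generations at 25°C will bring them back to their usual appearance.

Flipping every four or five weeks is fine too. I'd lean toward four for any balancer stock that is less vigorous than the rest.

For the handover, I'd put these in the notes:

1. Expect adults after about 20 days at 18°C. Larger, darker flies are normal, and a new vial with no fresh adults at two weeks has not failed.
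2. Flip every four to five weeks, transferring around 20 or more adults of both sexes, and date each vial. Keep the previous vial until larvae are visible in the new one, so a failed flip doesn't cost you the backup.
3. At each flip, glance at the markers and look for mites, mold or food shrinking from the wall. Drying is the main nuisance over these longer intervals, and a few drops of water will usually tide a vial over.
4. Curly wings can be less obvious in flies raised at 18°C. If a CyO stock looks doubtful, check offspring raised at 25°C before discarding it.
5. Allow at least two generations at 25°C before experiments, which means requesting flies three to four weeks ahead. Start that culture from spare adults and leave the backup in place.

Add the full genotypes and the next flip date, and the job is ready to hand over.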